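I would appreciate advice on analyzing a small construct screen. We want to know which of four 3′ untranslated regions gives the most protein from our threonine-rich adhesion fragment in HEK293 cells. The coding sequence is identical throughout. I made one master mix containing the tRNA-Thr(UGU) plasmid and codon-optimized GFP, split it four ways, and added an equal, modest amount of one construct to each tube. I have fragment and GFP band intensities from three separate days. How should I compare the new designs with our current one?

Divide the fragment signal by GFP in each lane, then compare that ratio with your current design's ratio from the same day. This removes variation in delivery and loading that could otherwise scramble your ranking.

The tRNA plasmid would be a concern if its dose differed between the samples being compared. Extra tRNA-Thr(UGU) can raise even optimized GFP in these cells, so dividing by GFP across a titration conceals some of the benefit. Your master mix gives every construct the same dose. Any lift to GFP is shared and cancels when you compare designs.

The standard analysis therefore applies:

1. Subtract background and confirm that neither band is saturated.
2. Calculate relative output as (fragment/GFP for the new design) / (fragment/GFP for the current design).
3. Make the routine check that no construct consistently drags GFP down.
4. Average the three days and show the individual values.

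Choose the design that comes out reliably highest, and report the ranking as applying at the tRNA dose you used.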